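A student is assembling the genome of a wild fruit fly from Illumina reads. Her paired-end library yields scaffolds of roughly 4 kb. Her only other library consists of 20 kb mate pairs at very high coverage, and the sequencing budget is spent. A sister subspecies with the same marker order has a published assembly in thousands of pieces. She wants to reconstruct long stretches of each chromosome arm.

**Should she add the mate pairs next?**
No. They reach about five scaffolds away, so even abundant pairs leave neighbors in separate, interwoven chains whose gaps inflate the assembly.

**Where can she get closer links?**
She can align to the sister subspecies' draft, whose breaks mostly differ from hers. She should join scaffolds that match uniquely and consecutively within one piece, requiring two supporting matches. The mate pairs follow once the joined units approach 20 kb.

**What may she borrow?**
She may take order, orientation and approximate distances. Copying bases would erase real polymorphisms.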